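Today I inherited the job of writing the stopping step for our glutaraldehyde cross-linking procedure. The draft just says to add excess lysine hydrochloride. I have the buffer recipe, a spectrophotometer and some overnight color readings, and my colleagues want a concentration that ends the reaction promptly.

More hydrochloride also means more salt, which can slow the reaction without changing its overnight endpoint. I therefore need early readings. I will compare 20, 50, 100, 150 and 200 mM at our working pH, reading 437 nm every five minutes for half an hour. A tube containing 50 mM plus 150 mM NaCl will test salt's contribution. After dividing all curves by the high doses' common 24-hour absorbance, I will take the dose furthest along at our deadline. Color is only a proxy, so critical timing calls for an aldehyde assay too.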